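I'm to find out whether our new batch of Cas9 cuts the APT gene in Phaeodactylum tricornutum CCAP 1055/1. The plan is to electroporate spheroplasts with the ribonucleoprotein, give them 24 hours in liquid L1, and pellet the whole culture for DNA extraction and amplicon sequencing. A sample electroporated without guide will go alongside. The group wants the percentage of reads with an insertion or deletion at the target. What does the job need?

APT editing makes me think of the plating problem. When freshly electroporated cells go onto 2-fluoroadenine after a day of recovery, nearly all the potential resistant colonies are lost unless the agar also contains adenine. That matters whenever colonies on the drug are the product or the readout.

Here the whole culture becomes a pellet at 24 hours. No cell ever meets 2-fluoroadenine, and an edited allele can be counted whether or not its cell would have formed a colony. Ordinary L1 will do, and the work is a standard amplicon experiment.

1. I'll assemble the new Cas9 with the APT guide and electroporate the spheroplasts. The sample without guide will come from the same cell preparation and get the same pulse.
2. Each sample will recover in 10 ml of L1 for 24 hours.
3. I'll pellet the cells, wash them and extract genomic DNA.
4. I'll amplify across the cut site with a high-fidelity polymerase, using primers that match both alleles and sit well clear of the cut. I need plenty of template, since rare edits can only be read if they get into the reaction.
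5. I'll index the two libraries separately and sequence them to similar depth.
6. After filtering for quality and aligning, I'll count reads with an insertion or deletion overlapping a small window around the cut site, using the same window for both samples.
7. For each sample, the percentage is 100 times the number of those reads divided by all aligned reads spanning the window. The sample without guide gives the background from PCR and sequencing errors.

The figure describes amplified alleles in the pooled culture, which is what the group asked for. I'll prepare plain L1, order the primers and report the indel percentage beside its background.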